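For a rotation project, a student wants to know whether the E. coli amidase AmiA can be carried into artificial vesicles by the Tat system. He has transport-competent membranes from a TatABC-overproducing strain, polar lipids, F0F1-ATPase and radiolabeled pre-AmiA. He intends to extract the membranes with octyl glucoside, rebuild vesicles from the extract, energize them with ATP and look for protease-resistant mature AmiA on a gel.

Question 1. What most needs changing?

He must put back MPIase, using material purified from E. coli. This inner-membrane glycolipid seems to capture precursors before TatC reads the signal. Little survives reconstitution, probably owing to its water-loving glycan, so competent membranes yield essentially inactive proteoliposomes. His source strain should also retain native control of cdsA, allowing MPIase to rise with TatABC production.

Question 2. How should he build the vesicles?

Sonicate polar lipids (13 mg, 20 mg/mL) in 50 mM HEPES-KOH, pH 7.5, containing 1 mM dithiothreitol. Dissolve them with 5% octyl glucoside on ice for 15 minutes. Stir in 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C, add 1 µM F0F1, and titrate in the extract. Mix for three hours or longer at 4°C, discard the beads, and spin for an hour at 170,000 × g.

Now comes the decisive step. Make donor liposomes with MPIase and dioleoylglycerol, calculating each as the target divided by the donor's phospholipid share. A 5% target and a 4:1 mixture require 25%. Combine them with the proteoliposomes, freeze, thaw and sonicate three times, and pass through 0.4 µm pores.

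Question 3. What would demonstrate import?

Incubate vesicles and pre-AmiA at 37°C for 45 minutes with 1 mM each of ATP and MgSO4, plus ATP regeneration. Apply proteinase K (0.5 mg/mL, 25°C, 20 minutes) and precipitate with trichloroacetic acid. Divide all protected AmiA by input, adjusting for loading. Full-length precursor counts, because signal cleavage may be absent.

Expect a weak signal that vanishes with a protonophore, detergent during digestion, a twin-lysine mutant, or omission of TatABC or F0F1. Pelleting with vesicles proves nothing about import, as the mutant also binds. The approach has been tested in just one laboratory and its dose is unoptimized, so he should confirm MPIase dependence using donors with dioleoylglycerol alone.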